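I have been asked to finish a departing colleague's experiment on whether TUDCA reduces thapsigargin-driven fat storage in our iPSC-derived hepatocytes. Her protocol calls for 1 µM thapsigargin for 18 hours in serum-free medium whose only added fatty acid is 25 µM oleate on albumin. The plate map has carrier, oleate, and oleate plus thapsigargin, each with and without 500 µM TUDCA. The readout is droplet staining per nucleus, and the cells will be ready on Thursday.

Is there any reason this plate could miss a real rescue? That happens when the medium carries a heavy palmitate load, around 200 µM in cells like these. Much of the lipid then accumulates without the stressor, and a chaperone can appear to do nothing. Her medium has no palmitate and only a little oleate, so that concern does not apply. There is nothing to gain here from a palmitate series, and I will run the plate as drawn.

The oleate stays, since thapsigargin alone would give me little lipid to work with. I will add TUDCA first, match the solvent across wells, run triplicates and fix at 18 hours. The main comparison is oleate plus thapsigargin with and without TUDCA. The other wells will show whether thapsigargin raised lipid and whether TUDCA lowers it in unstressed cells.

As usual, I will check nuclear counts and collect sister wells at about 4 hours for CHOP and spliced XBP1. If lipid and both markers fall in independent runs, I will report that ER stress probably contributes, noting that TUDCA has other actions.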